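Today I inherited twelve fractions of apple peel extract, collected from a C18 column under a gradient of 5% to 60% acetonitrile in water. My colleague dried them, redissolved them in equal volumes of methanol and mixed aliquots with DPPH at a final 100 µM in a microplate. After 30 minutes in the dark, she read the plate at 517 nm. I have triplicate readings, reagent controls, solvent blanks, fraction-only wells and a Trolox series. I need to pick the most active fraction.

A hasty verdict would wrongly reject these readings because a watery gradient appears alongside only 100 µM DPPH. That combination causes trouble when the reaction mixture is injected, since the separation reduces some radical and can remove its peak altogether. In that case I would need to establish a working concentration in the millimolar range. Here, however, only the apple extract went through the column. The DPPH was added afterwards and measured in the wells, so the usual concentration and calculation are appropriate.

First, I will check that the replicates agree and that the controls lie within the reader's linear range. The Trolox wells should lose colour steadily as the dose increases.

Second, I will subtract the solvent blank from the reagent control. From each reaction well I will subtract the matching fraction-only reading, because peel pigments can absorb at 517 nm and conceal some bleaching. This correction is especially important for any red fractions.

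Third, I will use those corrected absorbances to calculate inhibition as 100 × (control − sample)/control, and record the mean and spread for each fraction.

Fourth, I will look for fractions that removed nearly all the purple colour. I cannot rank those against each other, so I will dilute them and read them again with the same 100 µM reagent.

Finally, I will convert responses within the standard range to Trolox equivalents and multiply by any dilution factor. Because the fractions were redissolved in equal volumes, this ranks the total activity recovered in each. Potency per milligram would also require their dry masses. I will recommend the highest fraction, or carry two forward if the replicates cannot distinguish them.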